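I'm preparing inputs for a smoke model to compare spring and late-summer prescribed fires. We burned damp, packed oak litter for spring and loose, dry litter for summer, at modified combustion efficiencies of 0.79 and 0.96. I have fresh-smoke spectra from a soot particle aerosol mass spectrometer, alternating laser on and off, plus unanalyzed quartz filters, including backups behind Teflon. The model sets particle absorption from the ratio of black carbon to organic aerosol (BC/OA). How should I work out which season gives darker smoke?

Build both seasons' BC/OA inputs from C₁⁺–C₄⁺ only, before running any optics. In smoke like that from your damp litter, C₅⁺ and above can account for around 90% of the cluster signal, probably because the instrument's laser chars organic material. Adding every cluster could give spring roughly ten times too much BC, making it look too dark and distorting the seasonal contrast.

The customary C₁⁺–C₅⁺ sum retains the worst offender, C₅⁺. Your laser-off spectra cannot correct it, and neither can finer fitting, because these are real carbon ions made with the laser on.

1. Fit through C₂₅⁺ at high resolution, keeping C₅⁺ apart from C₂H₄O₂⁺ at m/z 60.

2. For both fuels, assign just the carbon ions at m/z 12, 24, 36 and 48 to BC. Because organics interfere at C₁⁺, estimate it from C₃⁺ and your calibrant's ratio.

3. Compute BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE) from nitrate-equivalent signals. Rederive the relative ionization efficiency, RIE, for these four ions, and apply your collection efficiency, CE.

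4. Divide by simultaneous laser-on OA. Laser-off OA tends to be lower and would push the ratio up.

5. Plot Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against combustion efficiency. Spring values nearing 0.9 with strong C₅⁺ would point to the artifact.

6. Send the filters for thermal-optical elemental and organic carbon, and subtract the backup's adsorbed vapor from OC. Compare four-ion and all-cluster BC/OA with EC/(1.8 × OC), using your own OA/OC instead of 1.8 if known. Expect both to be reasonable for summer, but only the four-ion version for spring.

7. Run the model with the checked ratios, varying each across its uncertainty to see whether the seasonal ranking holds.

Keep the filter check, because the cutoff has had little testing across fuels and instruments. Absolute BC emissions would need separate validation.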